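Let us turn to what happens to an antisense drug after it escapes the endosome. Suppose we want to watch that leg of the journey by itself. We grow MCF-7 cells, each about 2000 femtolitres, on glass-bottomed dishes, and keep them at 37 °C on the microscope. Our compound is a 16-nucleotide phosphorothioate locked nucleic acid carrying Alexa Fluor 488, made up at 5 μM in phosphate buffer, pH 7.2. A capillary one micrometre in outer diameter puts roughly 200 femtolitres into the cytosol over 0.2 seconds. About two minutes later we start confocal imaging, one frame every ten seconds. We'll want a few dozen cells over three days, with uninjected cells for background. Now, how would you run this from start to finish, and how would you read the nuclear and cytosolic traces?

We deliver roughly 600,000 molecules, giving about 0.5 μM across the cell. Could injection breach the nuclear envelope? A fine tip placed away from the nucleus, adding a tenth of the cell's volume, is unlikely to, and our roughly 6 kDa compound passes readily through nuclear pores anyway.

So we inject about a dozen cells daily, record injection times, and image healthy cells for around thirty minutes at fixed, low laser power. We subtract uninjected background, then plot each compartment's mean intensity and their ratio. Import will already be under way in our first frame. We should see cytosolic signal fall as nuclear signal climbs to a plateau several times higher, reflecting entry over minutes and retention by nuclear binding.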